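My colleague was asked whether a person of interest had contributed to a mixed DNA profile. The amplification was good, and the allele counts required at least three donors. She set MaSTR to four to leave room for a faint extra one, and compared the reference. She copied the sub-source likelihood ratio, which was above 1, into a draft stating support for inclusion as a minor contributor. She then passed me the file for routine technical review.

Most analysts would reach for "sub-source" too, since it sounds like the question asked. In MaSTR, however, it denotes the Simple likelihood ratio (LR), which combines loci without holding the person in one position. If her fourth donor is surplus, even a non-contributor can be expected to exceed 1.

She should redraft using the Overall ("sub-sub-source") LR, the mean of the whole-profile LRs for each position, at both three and four donors. It generally leaves non-contributors below or near 1. This behaviour has had little testing, so she should also run known non-contributors under both settings.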